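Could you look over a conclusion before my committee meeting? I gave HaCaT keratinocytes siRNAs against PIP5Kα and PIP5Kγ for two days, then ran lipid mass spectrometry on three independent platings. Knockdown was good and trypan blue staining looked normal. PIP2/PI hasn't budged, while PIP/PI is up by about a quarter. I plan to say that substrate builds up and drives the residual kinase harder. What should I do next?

Check PI before saying that. This double knockdown can lower PI in healthy cells, though how commonly is unknown. Losing a fifth of both PI and PIP2 would produce your pattern with no extra PIP.

Compare PI, divided only by its internal standard, between identically seeded cultures within each plating, alongside cell counts. Keep your ratios only if the confidence interval excludes a meaningful fall. Otherwise, express each standard-corrected lipid per cell. If that is too noisy, tell your committee PIP2 is undetermined, and propose a 30-minute pan-PIP5K inhibitor titration with PI checked again.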